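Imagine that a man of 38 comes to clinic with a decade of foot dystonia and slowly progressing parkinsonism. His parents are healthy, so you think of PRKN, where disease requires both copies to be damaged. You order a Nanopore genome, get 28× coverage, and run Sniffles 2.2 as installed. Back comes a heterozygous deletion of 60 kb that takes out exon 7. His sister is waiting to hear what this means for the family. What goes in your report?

For the moment, you write "undetermined". That call can be perfectly correct while a bigger deletion on his other chromosome has been thrown away. Once a deletion exceeds 50 kb, Sniffles divides the depth at its middle by the depth beside it and wants an answer under roughly 0.66. You expect 0.5 from a heterozygote, so there is little room for bumpy coverage.

Your first and most important move is therefore to look at depth yourself. Plot all of PRKN with a few megabases on both sides. Widen the bins until normal regions are quiet enough for a change of one copy to stand out. Then divide by the diploid baseline and double. In our patient, 14× suggests one copy, 42× three and 56× four.

Second, run Sniffles again with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and see what is new. This can give you the missing deletion. You have lowered the bar, though, so insist on junction reads and a matching depth change.

Third, use depth or optical genome mapping for large gains. You can tune the filters, realign with NGMLR, and still have no correct call for a duplication you can plainly see. Reject overlapping calls whose edges miss the depth changes, because they can be wildly oversized.

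Fourth, if you have two variants, show that they lie on opposite alleles. MLPA only counts copies, so it cannot tell you. When reads won't bridge the gap, use optical mapping, aiming above 100× coverage and 230 kb molecule N50. Take breakpoints from the sequence, since optical positions can be several kilobases off.

When may you say he has just one deletion? Only when the remaining exons have normal dosage and neither relaxed nor small-variant calling offers a credible second hit. The evidence is too thin to give you a miss rate or a size cutoff, so try your own caller and version on known positives.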